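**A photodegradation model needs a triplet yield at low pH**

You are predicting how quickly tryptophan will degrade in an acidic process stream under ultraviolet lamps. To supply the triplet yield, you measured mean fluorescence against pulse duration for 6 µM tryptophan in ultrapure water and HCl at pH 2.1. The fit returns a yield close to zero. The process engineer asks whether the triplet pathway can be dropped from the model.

The telling detail is that HCl alone set the pH. Without buffer, acidic tryptophan gains fluorescence over roughly 0.5–10 µs, most likely because illumination builds up its brighter zwitterion. That gain can cancel the triplet loss, so keep the pathway until you have remeasured.

Make a fresh solution containing 40 mM HEPES (0.477 g per 50 mL), titrated to the same pH. HEPES works here despite its near-neutral buffering range, apparently by restoring protonation equilibrium quickly. At full irradiance, confirm that the curve becomes independent of concentration toward the top of a 0–40 mM series.

Collect several irradiances at about 1% duty cycle, including an oxygen-free sample, and fit jointly for triplet, radical and slower dark states. The triplet amplitude multiplied by its relaxation rate gives the build-up rate b. Below saturation, the yield is b divided by the excitation rate. If the model needs the intersystem crossing rate, divide that yield by the fluorescence lifetime at pH 2.1, which is shorter than the neutral 3 ns.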